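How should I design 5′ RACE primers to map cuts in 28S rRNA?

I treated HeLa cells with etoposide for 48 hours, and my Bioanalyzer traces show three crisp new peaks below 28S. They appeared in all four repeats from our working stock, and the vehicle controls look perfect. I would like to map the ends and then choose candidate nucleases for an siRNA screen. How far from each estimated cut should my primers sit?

Before ordering primers, run a Mycoplasma PCR on the cultures that supplied this RNA. Both your mapping and your screen assume that these peaks are how HeLa cells alone respond to etoposide. Uninfected cells on chemotherapy usually give a broad spread of fragments, and infection can turn that into a few crisp products. You could spend months mapping cuts that depend on a contaminant.

Your four repeats would all inherit an infection from the working stock, and perfect vehicle traces don't rule one out.

If the PCR is positive, redo the treatment in clean cells or in cells you have cured and retested. If the peaks give way to a smear, infection is implicated and you may have no discrete ends to map. This effect hasn't been established across many lines, and apoptosis also makes discrete fragments, so peaks that persist in clean cells deserve attention.

At that point, locate the cuts by northern blot with probes for each end of 28S, and place antisense primers a few hundred bases downstream.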